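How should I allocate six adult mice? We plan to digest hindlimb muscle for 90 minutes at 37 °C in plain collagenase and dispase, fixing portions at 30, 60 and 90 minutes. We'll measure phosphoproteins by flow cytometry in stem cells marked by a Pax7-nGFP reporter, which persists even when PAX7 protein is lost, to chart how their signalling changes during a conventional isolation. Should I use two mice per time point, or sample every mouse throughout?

Keeping live cells in a harsh preparation just before measuring them usually calls for caution, since their reaction can pass for normal behaviour. In muscle stem cells, digestion switches on p38 and JNK, at a cost to survival and engraftment. Anyone needing potent cells should therefore inhibit both from harvest through sorting (10 µM SB202190 plus 2.5 µM SP600125) and digest for 40 minutes, icing released cells halfway.

That error requires you to attribute the reaction to undisturbed cells, however, and your subject is the isolation itself. Inhibitors would suppress what you want to chart, and stopping early would remove two time points.

Keep the plain 90-minute digest. Sample every mouse at all three times, fix each portion promptly, and analyse the results as repeated measures on six biological replicates.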